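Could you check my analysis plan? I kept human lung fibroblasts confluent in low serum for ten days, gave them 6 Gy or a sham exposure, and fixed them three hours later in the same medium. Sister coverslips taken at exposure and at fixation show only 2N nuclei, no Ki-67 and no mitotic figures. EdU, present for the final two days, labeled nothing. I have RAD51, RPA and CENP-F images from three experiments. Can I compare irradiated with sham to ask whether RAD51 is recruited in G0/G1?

Yes, that comparison answers your question, and the coverslips you have are enough.

The phase seen at fixation can mislead when a culture is growing. A cell irradiated in G2 or mitosis may divide during recovery and leave two damaged daughters that score as G1. Such experiments need a parallel culture with mitosis blocked. Your cultures, however, were verified as nondividing both at exposure and at fixation. There was no G2 or mitotic population to supply those daughters, so nocodazole would add nothing.

Go ahead as follows.

1. Code the slides and apply one focus threshold to all of them.
2. Score about 200 CENP-F-negative nuclei per condition in each experiment.
3. Subtract the sham fraction of RAD51-positive nuclei from the irradiated fraction within each experiment, and report the three differences with their mean.
4. Examine RPA for evidence of the resected DNA that RAD51 needs.

A reproducible increase supports recruitment in these resting cells, although it does not demonstrate completed recombination. Describe them as quiescent, since cycling G1 cells may behave differently.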